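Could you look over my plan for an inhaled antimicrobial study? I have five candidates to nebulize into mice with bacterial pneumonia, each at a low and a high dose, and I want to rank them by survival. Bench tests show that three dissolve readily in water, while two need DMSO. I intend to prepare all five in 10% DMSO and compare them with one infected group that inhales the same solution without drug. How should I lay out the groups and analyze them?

Keep your three soluble candidates in water. A shared solvent cancels out only if it affects every group equally, and DMSO appears to interact with dose. With water-soluble silver antimicrobials, 10% DMSO can remove most or all of the high-dose survival benefit, so that more drug looks worse. Your drug-free group cannot reveal this, and you could discard your best treatment.

1. Prepare both doses of the three soluble candidates in sterile water.
2. Dissolve the other two in DMSO, then add water to reach the lowest shared percentage that keeps their top doses in solution.
3. Give each vehicle its own infected sham group, run alongside the treated mice. Add about 1 mM phosphate buffer if the drug-free liquids need ions to nebulize.
4. Add bridging arms, in which the soluble candidates are also given in the DMSO vehicle. Ideally, cover all three at both doses. If mice are scarce, keep the high-dose arms, because a low dose can miss the problem.
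5. Calculate benefit as treated survival minus survival of the matching sham. For each bridged candidate and dose, calculate interaction = benefit in DMSO − benefit in water, with a confidence interval.
6. Compare the shams, then test a dose-by-vehicle term in a survival model. Neither similar shams nor a nonsignificant test in small groups rules out an interaction.

If the bridges show a vehicle difference, rank candidates only within each vehicle and describe other comparisons as comparisons of formulations. If survival drops with dose in DMSO, check cytotoxicity in airway cells and consider a DMSO-free preparation, such as nanoparticles, before dropping the candidate.

The evidence for this effect is narrow and its mechanism is unproven, so let your bridges show whether it applies to your compounds. If they exclude a meaningful interaction, a common vehicle is reasonable next time.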